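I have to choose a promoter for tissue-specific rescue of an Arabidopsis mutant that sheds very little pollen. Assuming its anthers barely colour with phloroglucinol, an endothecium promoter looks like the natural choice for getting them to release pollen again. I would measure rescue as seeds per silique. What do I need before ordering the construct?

First I must see whether these anthers open and what they hold. I'll cut toluidine blue sections at stages 11 to 13, judge opening at 13, and Alexander-stain intact anthers, using three plants each of mutant and wild type. Pale staining cannot choose my tissue: cand1-3 anthers barely stain yet open normally, and shed little because most grains abort. Mine might do likewise. Purple grains in shut anthers would support targeting the endothecium, whereas green, collapsed grains in open anthers would send me to pollen development. I'll order after reading the slides.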